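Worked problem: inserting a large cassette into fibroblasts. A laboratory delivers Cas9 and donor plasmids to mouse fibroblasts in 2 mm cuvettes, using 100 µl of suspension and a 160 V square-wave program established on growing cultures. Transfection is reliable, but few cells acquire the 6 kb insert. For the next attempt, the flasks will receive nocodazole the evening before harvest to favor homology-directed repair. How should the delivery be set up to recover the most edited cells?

Pulse tolerance depends on the state of the cells, and fibroblasts held overnight in nocodazole can mostly die at a setting that growing cultures tolerate. The saved program therefore needs turning down.

Field strength is voltage divided by gap, so 160 V across 0.2 cm gives 800 V/cm. After 15 hours in 0.7 µg/ml nocodazole, pulse aliquots at 120, 135 and 160 V, or roughly 75%, 85% and 100% of normal. Next day, calculate survival as live pulsed cells divided by live cells in an equally seeded, arrested, unpulsed control. Adopt the voltage yielding the most live transfected cells.

Pretreatment adds little knock-in, however. A severalfold gain may come from pulsing untreated cells at 160 V with 70 µg/ml nocodazole in the cuvette (2.8 µl of 2.5 mg/ml stock per 100 µl total). Plate them in drug-free medium and replace it after 15–18 hours.

Support comes from one reporter line, and laboratories disagree, so check the benefit against matched DMSO. Confirm insertion after about ten days by amplifying and sequencing both junctions.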